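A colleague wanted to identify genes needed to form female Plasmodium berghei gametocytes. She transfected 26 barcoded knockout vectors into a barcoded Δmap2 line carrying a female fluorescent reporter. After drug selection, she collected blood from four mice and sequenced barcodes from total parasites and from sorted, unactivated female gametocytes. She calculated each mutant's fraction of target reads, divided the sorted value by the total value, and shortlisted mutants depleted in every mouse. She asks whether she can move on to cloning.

Her analysis suits the question, and she can go ahead. The Δmap2 background becomes a concern when it is crossed and its progeny are counted in oocysts or salivary gland sporozoites. At those stages its barcode can fall below the expected half of reads and vary widely, which is why Δhap2 is preferred for transmission screens. All of her samples came from blood, before any fertilization. A defect arising later in the mosquito cannot have changed these counts, so she needs neither a pilot cross nor a rebuilt library.

Comparing sorted cells with total parasites from the same mouse accounts for differences in starting abundance, and using only target reads gives the right denominator. The remaining checks are ordinary ones. She should verify sort purity, treat mutants below about 1% of the input cautiously, and examine stained smears of the clones to distinguish missing females from weak reporter expression. Making those clones in a line with intact map2 will also show whether each phenotype belongs to the target deletion alone.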